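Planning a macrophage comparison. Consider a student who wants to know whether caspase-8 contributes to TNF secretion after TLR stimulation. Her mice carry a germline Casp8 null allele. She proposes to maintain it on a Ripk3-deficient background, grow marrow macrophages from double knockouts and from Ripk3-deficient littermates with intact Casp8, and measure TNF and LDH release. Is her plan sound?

Whether necroptosis rescue is optional depends on how the gene is removed. With conditional deletion, flox/flox marrow carrying a myeloid Cre can yield deficient macrophages in 100 ng/mL M-CSF without rescue. Automatic RIPK blockade may then be unnecessary and can conceal part of the phenotype. Flox/null marrow in L929 medium has failed, possibly through selection of cells that escape deletion. Outcomes differ between laboratories, so anyone using conditional marrow should first check yield, deletion and death.

This student's allele is a germline null. Homozygous embryos die unless they also lack a necroptosis component such as Ripk3 or Mlkl, so without that background she would have no adult marrow to collect. There is also no Cre excision for a cell to escape. The conventional design applies, and it runs as follows.

1. Intercross Casp8 heterozygotes that are homozygous for the Ripk3 deletion, and genotype the offspring at both loci.
2. Choose double knockouts and Casp8-intact littermates, matched for age and sex. Use young adults, because double knockouts develop lymphoproliferative disease as they age.
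3. Differentiate both sets of marrow side by side in the same batch of medium.
4. On day 6, count viable cells and replate equal numbers.
5. On day 7, confirm the absence of caspase-8 by immunoblot, then apply the TLR ligand or vehicle.
6. Measure TNF and LDH in both stimulated and resting wells, treating each mouse as one replicate.

Her choice of control matters most. Ripk3 loss itself alters cytokine responses, so a comparison with wild-type cells alone would mix the effects of two genes. Her littermate controls share the Ripk3 deletion and isolate the contribution of caspase-8 on that background.

The plan is sound. She should carry it out and report the result as the effect of caspase-8 loss in Ripk3-deficient macrophages.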